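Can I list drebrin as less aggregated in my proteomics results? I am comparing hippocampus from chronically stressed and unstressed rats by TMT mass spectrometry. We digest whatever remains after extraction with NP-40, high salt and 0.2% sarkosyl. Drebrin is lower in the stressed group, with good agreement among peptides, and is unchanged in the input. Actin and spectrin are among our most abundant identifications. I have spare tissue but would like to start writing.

Not yet. Drebrin binds actin filaments, and your pellet is full of actin. Much of your signal is therefore probably functional drebrin, whose peptides look the same as those from aggregates. A drop in the bound pool could easily outweigh a rise in a small aggregated one. Today you can report possible loss of cytoskeleton-bound drebrin, with aggregation undetermined and possibly increased.

Use the spare tissue to develop a harsher preparation, and accept it only when two things hold together: actin is undetectable on a pellet blot, and a known aggregate from reference tissue survives. Tighten the washes if actin stays, and relax them if the aggregate goes.

Start with 50 mM HEPES, pH 7.5, at 0–4 °C, always carrying the pellet forward. Extract a 10% homogenate with 0.5% Triton X-100, centrifuge at 20,000 × g for 20 minutes, then resuspend and do it again. All remaining spins are 130,000 × g for 45 minutes. Give two washes in 1.6 M sucrose plus 0.5% Triton. Leave the material for 16 hours in 1 M NaCl, 40 units/mL DNase I, 20 mM magnesium chloride and 30 mM calcium chloride, then spin and wash without DNase. Finish with two 0.5% sarkosyl washes and dissolve in 8 M urea with 1% SDS. Clean up the sample before digestion.

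Measure input and both pellets for each rat, with blots as a check. If stringent signals are too low to quantify, make blinded detected-or-not calls and compare proportions. See whether positive rats have less drebrin in the mild pellet, within each treatment too. Given unchanged input, that would suggest redistribution, though it wouldn't prove it.

Simply adding more sarkosyl may not work, because several steps differ. You will also lose some real aggregates. The precedent is a single protein, with the actin explanation inferred, so let your own paired fractions tell you how drebrin behaves.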